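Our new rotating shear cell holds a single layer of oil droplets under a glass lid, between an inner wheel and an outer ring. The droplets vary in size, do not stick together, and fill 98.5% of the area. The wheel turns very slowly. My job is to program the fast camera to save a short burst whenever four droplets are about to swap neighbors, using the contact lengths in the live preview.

I should trigger while the flat contact is still comfortably longer than one of the watery junctions at its ends is wide. Even without adhesion, slowly driven contacts can collapse abruptly from about one junction width, so waiting until the junctions touch would miss the event. That estimate comes from just one emulsion system, and our confinement differs. I will first record continuously at several frame rates and wheel speeds, locate the onset of rapid collapse in many contacts, and set the trigger above that length.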